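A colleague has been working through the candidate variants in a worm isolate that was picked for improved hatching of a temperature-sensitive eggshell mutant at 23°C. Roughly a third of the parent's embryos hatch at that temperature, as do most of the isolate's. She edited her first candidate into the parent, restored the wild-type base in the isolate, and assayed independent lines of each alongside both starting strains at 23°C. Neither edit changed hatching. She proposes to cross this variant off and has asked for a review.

**Review**

Her conclusion is sound, and she should move to the next candidate.

A negative result from a recreated allele can mislead when the assay temperature kills essentially all parental embryos. A real but moderate suppressor, separated from other variants that helped it in the isolate, may then improve function without bringing any embryos up to the level needed for survival. The remedy in that case is to lower the temperature by half a degree at a time and test where parental survivors appear.

Here, about a third of the parent's embryos already hatch at 23°C. The assay is therefore running in the range where a modest gain in function should produce more larvae, and her edit produced no such increase. The reversion agrees, since the isolate keeps its rescue without the variant. Both conditions for rejecting a candidate are met, and there is no reason to look for a cooler assay temperature.

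She should file the hatch fractions for each mother and test the remaining variants under the same conditions.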